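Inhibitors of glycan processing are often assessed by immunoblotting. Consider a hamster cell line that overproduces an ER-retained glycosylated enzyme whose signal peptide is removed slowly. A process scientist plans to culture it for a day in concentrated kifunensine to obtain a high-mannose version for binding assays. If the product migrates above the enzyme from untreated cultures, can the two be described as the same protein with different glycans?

That description requires a comparison with the glycans removed. A higher band shows that something changed without showing what. Retained mannose is the first expectation, but overexpressed, tagged EDEM1 in human cells keeps an upward shift after long, high-dose kifunensine treatment even when stripped of N-glycans. Whether a hamster cell product does likewise has to be checked.

Denature material from both cultures, and incubate each with and without PNGase F under the manufacturer's conditions. Resolve the four samples on a single gel, with similar quantities of the product in neighbouring digested lanes. Where a separation remains, repeat with more PNGase F or a longer reaction.

The logic is that mannose on glycans already removed cannot slow a protein. A surviving gap therefore reveals a second difference, although it does not identify it. An uncleaved signal peptide is only one possibility, alongside modifications that the digest leaves intact.

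When the digested bands coincide, attribute the shift to N-glycans. When they remain apart after complete digestion, do not describe the preparations as differing only in mannose.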